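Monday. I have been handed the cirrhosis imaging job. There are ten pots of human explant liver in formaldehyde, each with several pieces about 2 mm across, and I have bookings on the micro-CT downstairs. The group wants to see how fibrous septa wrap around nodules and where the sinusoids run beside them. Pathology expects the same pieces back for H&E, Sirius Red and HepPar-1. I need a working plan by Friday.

My instinct is to scan ordinary blocks, but a weak laboratory beam and a quick scan through thick wax will probably give me featureless grey. Paraffin deserves a proper attempt, since it can reach cellular detail. I will start with a narrow, unstained core, scan overnight or longer, and apply drift correction and phase retrieval. Labs have had uneven success and liver can be stubborn, so I must compare my slices with stained sections of that core. If I can follow sinusoids, I stay with wax.

Otherwise I need air in the spaces. The density step at a protein boundary would rise from roughly 0.45 to 1.35 g/cm³. That means freeze-drying. I will skip eosin, which is unnecessary and could limit later analyses.

After confirming that our dryer tolerates ethanol, I will settle acid concentration, timings and scan settings on spares. Then I will work in this order:

1. I measure each fixed piece and send its neighbour for conventional processing.
2. I acidify with acetic acid, wash in phosphate-buffered saline, then remove salts with ultrapure water.
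3. I dehydrate in ethanol, snap-freeze and lyophilise to constant mass.
4. I remeasure, then mount rigidly in a dry, closed, thin-walled holder, keeping glue and wax out of the pores.
5. I scan dry with several voxels across a sinusoid, looking for cracks and ice damage. Voxel size is effective detector pixel size multiplied by source-to-sample distance, divided by source-to-detector distance.
6. I rehydrate, embed in paraffin, section and stain, then align by vessels, allowing for deformation.

I must warn the group that pieces may end up at two-thirds of their length, or about 30% of their volume. The arrangement of septa should largely survive, but absolute widths need validation. Their three stains should work too, although the evidence is slim and mostly qualitative, so I will check each against the neighbouring control.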